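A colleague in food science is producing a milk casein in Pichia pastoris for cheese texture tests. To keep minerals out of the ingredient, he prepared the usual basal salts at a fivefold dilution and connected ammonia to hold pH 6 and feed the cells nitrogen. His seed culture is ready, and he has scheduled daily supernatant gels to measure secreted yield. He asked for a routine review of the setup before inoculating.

The setup needs one correction before the cells go in: add about 5 g/L ammonium chloride from a sterile stock, then readjust the pH. Diluting the acid also removed most of the ammonium that neutralization normally provides, and a controller that senses acidity may never make up the shortfall. Breakdown can then be sudden and complete, so daily gels might merely document lost casein. Support for this remedy is limited and comes from other proteins. He should verify it by sampling every few hours for ammonium and intact casein.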